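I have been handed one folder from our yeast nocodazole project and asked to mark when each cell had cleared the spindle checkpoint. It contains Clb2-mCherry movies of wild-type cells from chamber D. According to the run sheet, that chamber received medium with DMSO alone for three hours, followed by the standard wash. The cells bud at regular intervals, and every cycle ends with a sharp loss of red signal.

I should use the start of each sustained Clb2 decline, as usual, and take the checkpoint as satisfied by then. That reading would fail in cells washed out of a prolonged nocodazole arrest, where APC/C often turns on with Mad2 still at kinetochores. For those I would need Mad2 imaged in the same cells.

Chamber D got only solvent, however, and its cells kept cycling. Their spindles were never dismantled, so these are ordinary mitoses. I will subtract background, smooth the mother-plus-bud traces, and send back the onset times.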